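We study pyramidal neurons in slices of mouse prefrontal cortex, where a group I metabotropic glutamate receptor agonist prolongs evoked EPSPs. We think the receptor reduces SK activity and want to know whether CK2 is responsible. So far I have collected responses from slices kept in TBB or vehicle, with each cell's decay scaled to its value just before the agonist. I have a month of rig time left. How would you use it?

Spend most of it recording apamin-sensitive current. In hippocampus, TBB can lengthen EPSP decay by a third or more unaided, and it still slows decay with SK channels blocked. If that happens in cortex, your agonist could look ineffective while continuing to inhibit SK, and your scaling would conceal why.

The evidence is mixed and may not transfer to your cells. Start by comparing unscaled baselines, then apply TBB for 20–30 minutes to fresh slices, both with and without apamin.

For the main experiment, give slices at least an hour in vehicle, 10 μM TBB or 10 μM TMCB. Make perforated patches with 80 μg/ml gramicidin in a potassium-based internal, adding 1 μM TTX and 10 μM XE-991 to the bath. Hold at −50 mV, pulse to +10 mV for 100 ms, and measure the outward tail afterward. Repeat in agonist and lastly in 100 nM apamin.

The SK fraction left is (I_agonist − I_apamin)/(I_baseline − I_apamin). Compare it with vehicle using confidence intervals. Your receptor may really use CK2, in which case both inhibitors should raise it toward 1. Regulation confined to spines could escape this somatic measurement.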